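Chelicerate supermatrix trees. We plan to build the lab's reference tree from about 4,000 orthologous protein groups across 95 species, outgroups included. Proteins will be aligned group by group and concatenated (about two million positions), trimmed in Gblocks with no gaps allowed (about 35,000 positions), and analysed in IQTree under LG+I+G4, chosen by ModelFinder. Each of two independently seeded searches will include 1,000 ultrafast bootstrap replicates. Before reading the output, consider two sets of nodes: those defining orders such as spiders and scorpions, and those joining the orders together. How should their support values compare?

Let's start with what survives trimming. We keep 35,000 of two million positions, under 2%, or roughly a hundred proteins' worth, biased towards conserved sites. Could we run out of signal? As a rough illustration, an order's stem branch of 0.03 substitutions per site gives us about 1,000 changes, while a branch of 0.001 between rapid early splits gives about 35. We have plenty for the first and little for the second.

Next we set those changes against more than 400 million years of subsequent evolution. Repeated substitutions erase some and create misleading matches, which LG+I+G4 handles imperfectly because it gives every site the same amino acid preferences. That can outweigh a few dozen changes, but hardly a thousand. Fast-evolving mites and pseudoscorpions may even attract each other with high support, so a strong backbone value needn't be correct.

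We should therefore expect spiders, scorpions and most other well-sampled orders at or near 100%, with the nodes joining orders lower and more variable, several below the usual 95% ultrafast bootstrap threshold. A few groupings, such as spiders with whip spiders and whip scorpions, may remain strong. If our two searches disagree, it will most likely be on the short branches between orders.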